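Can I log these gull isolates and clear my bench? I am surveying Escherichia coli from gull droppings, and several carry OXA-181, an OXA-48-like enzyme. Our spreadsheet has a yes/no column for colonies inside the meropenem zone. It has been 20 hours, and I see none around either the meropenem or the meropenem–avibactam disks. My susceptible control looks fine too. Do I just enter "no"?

Enter "undetermined", photograph the plates and return them to 37 °C until 40 hours in total. With these enzymes, survivors may still be too small to see overnight. Tomorrow, enter "yes" for discrete E. coli colonies inside the meropenem zone and "no" only if it remains empty, noting the time.

Reincubate the control too. If its zone and the combination zones stay clear, drug decay alone is an unlikely explanation for late colonies. If the control zone grows colonies, repeat the run. Evidence is sparse, so confirm positives by population analysis profiling.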